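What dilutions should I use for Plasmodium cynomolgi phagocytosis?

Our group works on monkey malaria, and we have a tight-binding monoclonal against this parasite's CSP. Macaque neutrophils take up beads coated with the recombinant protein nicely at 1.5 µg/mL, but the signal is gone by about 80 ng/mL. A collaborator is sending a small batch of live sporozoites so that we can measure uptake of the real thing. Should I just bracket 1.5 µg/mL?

Start much lower. Put your top dose near where the bead signal vanishes, and try 100, 20, 4, 0.8, 0.16 and 0.032 ng/mL alongside antibody-free wells. Potent CSP antibodies can get live sporozoites engulfed at a few ng/mL, where beads show nothing. Bracketing 1.5 µg/mL therefore risks a flat, high response, possibly mixed with direct killing. This advice rests on limited rodent-parasite evidence, so spend only part of your batch testing it in your species. Dilute further if every dose gives high uptake, and go higher, checking viability, if the curve hasn't leveled off.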